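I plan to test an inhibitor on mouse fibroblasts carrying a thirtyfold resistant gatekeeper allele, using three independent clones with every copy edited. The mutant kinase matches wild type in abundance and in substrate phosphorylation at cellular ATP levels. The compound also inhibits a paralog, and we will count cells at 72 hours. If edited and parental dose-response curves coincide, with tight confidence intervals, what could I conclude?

An odd clone is the usual worry, but agreement among three independent ones answers that.

You are altering one component and reading only growth, an arrangement in which a second pathway can cover for the first. Cells with a half-active gatekeeper mutant probably lean on another kinase, and a drug that hits both can then lose its expected shift. That requires a shortfall to make up, however. Your enzyme is present in normal amounts and phosphorylates substrate normally, so the edit gives the paralog no extra work.

Read the curves in the ordinary way. Report the mutant-to-parent EC50 ratio with its interval, and conclude that inhibiting something other than this kinase is enough to explain the slowed growth at these doses.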